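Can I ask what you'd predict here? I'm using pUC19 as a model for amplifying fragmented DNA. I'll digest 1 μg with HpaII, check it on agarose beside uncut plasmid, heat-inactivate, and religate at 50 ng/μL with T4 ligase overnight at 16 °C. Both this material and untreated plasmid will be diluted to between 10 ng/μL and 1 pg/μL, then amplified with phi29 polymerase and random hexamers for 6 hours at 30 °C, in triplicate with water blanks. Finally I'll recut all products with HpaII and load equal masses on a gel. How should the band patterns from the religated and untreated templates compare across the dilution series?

Phi29 copies long or circular DNA well and short linear pieces poorly. HpaII leaves compatible CG overhangs, so ligation will shuffle your fragments into chains and circles, restoring CCGG at every junction. Recutting therefore releases the original fragments, whatever their order.

Could a trace of uncut plasmid take over and fake that result? With 13 sites per molecule, very little should escape a digest that looks complete. It would also need a huge amplification advantage, and it's competing with abundant ligated circles and long chains that are good templates themselves. Dilution doesn't raise its share, so I wouldn't worry about it.

I'd expect essentially matching patterns across the series: a doublet near 500 bp, then 404, 331, 242, 190, 147 and about 110 bp, with the smallest pieces hard to see. Relative intensities may shift somewhat where particular fragments circularise more readily. Even 1 pg is roughly 300,000 plasmid equivalents, so bands shouldn't drop out by chance. Any background product in the water blanks should lack that ladder.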